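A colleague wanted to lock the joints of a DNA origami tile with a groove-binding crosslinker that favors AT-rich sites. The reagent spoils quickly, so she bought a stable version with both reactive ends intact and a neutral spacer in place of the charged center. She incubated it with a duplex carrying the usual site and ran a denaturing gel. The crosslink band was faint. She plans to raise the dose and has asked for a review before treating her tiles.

A faint band can arise because a reagent is weak or because it was offered a site it disfavors. One duplex cannot distinguish these explanations, and a higher dose could crosslink the wrong parts of the tile.

The missing center may have had two jobs. A cationic hydrogen-bond donor is attracted to the AT-rich minor groove and clashes with guanine amino groups. Removing it weakens binding at the usual site while opening GC sites. The remaining scaffold has its own preferences, so the ranking can reverse even with both reactive ends intact. Evidence for such reversals is limited, and she should check directly.

1. She should make matched duplexes with one candidate site each, substituting GC pairs at central, reacting and flanking positions. She needs both single and double substitutions, since one may be tolerated where two are not.
2. Most importantly, she should run both the stable version and fresh original across the whole panel, matching buffer and pH where possible.
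3. She should choose a subsaturating exposure on each reagent's best duplex, then divide crosslinked intensity by crosslinked plus uncrosslinked intensity in every lane. Sites should be ranked within each reagent because effective doses differ.
4. She should locate the reacting bases by heat depurination, piperidine cleavage and a sequencing gel. Lanes without crosslinks may still contain adducts on one strand.
5. She should compare the intact crosslinked duplex's added mass with the expected value, although this will not distinguish isomers.

The stable version can stand in for the original only if rankings and reacting bases agree, including at sites the original rejects. If it crosslinks GC-centered duplexes well, her faint band reflects changed targeting, which extra reagent will not repair.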